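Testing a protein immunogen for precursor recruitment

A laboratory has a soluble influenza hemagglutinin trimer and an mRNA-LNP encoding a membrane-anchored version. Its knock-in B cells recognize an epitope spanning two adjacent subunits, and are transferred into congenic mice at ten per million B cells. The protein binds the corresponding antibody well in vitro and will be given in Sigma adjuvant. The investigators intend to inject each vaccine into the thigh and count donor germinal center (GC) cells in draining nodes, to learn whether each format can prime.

An epitope spanning subunits exists only while the trimer holds together, so delivery matters. Soluble HIV Env apex trimer in this adjuvant can barely prime rare precursors from muscle, yet work at the same dose intraperitoneally. Structural damage is an untested explanation, and hemagglutinin may behave differently, so pilot both routes. Thigh injections alone could condemn a useful protein.

Mix 10 μg of trimer in 100 μL of PBS with 100 μL of adjuvant for at least 25 minutes. One day after transfer, inject it intraperitoneally, and collect spleens on days 8 and 13. Give separate groups intramuscular mRNA or, as a route control, intramuscular protein, and collect their inguinal nodes on day 13. Report donor cells as a percentage of GC B cells, confirming specificity with antigen and epitope-knockout probes.

Host GCs do not establish that the epitope survived. Before accepting a negative, check epitope-specific serum IgG and an intraperitoneal control with about 100 precursors per million. Any difference between formats describes whole regimens, including route and tissue.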